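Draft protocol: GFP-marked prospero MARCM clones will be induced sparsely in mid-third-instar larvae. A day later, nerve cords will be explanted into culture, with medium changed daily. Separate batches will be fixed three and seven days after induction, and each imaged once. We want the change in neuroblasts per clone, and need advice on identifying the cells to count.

Comments: Cumulative bleaching would be the usual worry in a time course, but no specimen here is imaged twice. More important is the long interval in which cells could change state and drop their identifying label. Selection by that label then favours the least changed. Mouse microglia that develop without the actin regulator Arp2/3 illustrate this: some lose much of their standard surface marker, for unexplained reasons, and risk being overlooked.

In your explants, resting cells could escape a GFP count, making stable clones seem to dwindle. In larvae kept from pupariating, late-induced prospero neuroblasts do become quiescent-like within about a week, and many lose GFP but keep Miranda. Whether culture does the same needs checking.

1. Stain both batches for Miranda, GFP, DNA and phospho-histone H3.
2. Map normal, solitary neuroblasts in uninduced explants of equal age.
3. Count every cell in contiguous clusters of extra Miranda-positive cells, without a GFP mask.
4. Report those totals with their green fractions, reading a falling fraction at constant total as label loss.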